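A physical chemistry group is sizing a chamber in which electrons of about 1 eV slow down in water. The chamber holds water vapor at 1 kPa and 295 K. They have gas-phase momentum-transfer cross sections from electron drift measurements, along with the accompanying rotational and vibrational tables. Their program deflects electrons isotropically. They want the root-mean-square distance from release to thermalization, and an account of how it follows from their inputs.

The standard approach pairs tabulated momentum-transfer values with isotropic deflection, and its weakness is that the table may not describe the medium. Amorphous-ice values used for liquid water give overly long distances, which calls for liquid-derived paths and angles. Here gas data describe a gas, so the standard calculation applies.

1. Start with the measurement. Drifting electrons gain momentum from a field and lose it in collisions. A deflection through θ removes a fraction 1 − cos θ of the forward momentum. Drift data therefore constrain σ_m = σ(1 − g), where g = ⟨cos θ⟩.

2. Find the density. The ideal gas law gives n = p/(kT), about 2.5 × 10²³ m⁻³. The mean free path is λ = 1/(nσ).

3. Add up the flights. At fixed energy, exponentially distributed flights have mean square length 2λ², and directions j collisions apart have correlation gʲ. For many flights N, ⟨r²⟩ ≈ 2Nλ²(1 + g + g² + …) = 2Nλ²/(1 − g).

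4. Substitute the total path length L = Nλ. This gives ⟨r²⟩ ≈ 2L/(nσ_m). Only σ_m remains, so isotropic collisions with that cross section reproduce the long-run spread.

5. Include slowing down. Add the elastic momentum-transfer and inelastic cross sections to obtain σ_tot, taking care not to count rotational collisions twice. Draw each flight as −ln(u)/(nσ_tot), with u uniform between zero and one. Choose the event in proportion to its cross section and update the energy.

6. At each elastic event, draw cos θ uniformly between −1 and 1, and the azimuth between 0 and 2π.

7. Stop at a stated near-thermal energy, average the squared displacements and take the square root.

Cross-section sets do not perform equally well in every laboratory. Check yours by adding a field and comparing with independent vapor drift and diffusion data, then size the chamber from the field-free distances.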